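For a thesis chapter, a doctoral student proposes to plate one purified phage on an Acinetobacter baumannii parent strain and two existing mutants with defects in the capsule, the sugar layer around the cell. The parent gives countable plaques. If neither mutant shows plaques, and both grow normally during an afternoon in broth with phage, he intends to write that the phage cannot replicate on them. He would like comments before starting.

Both observations could miss the same thing. On some A. baumannii capsule mutants, a phage multiplies over days even though lawns look resistant and early growth is unaffected. His mutants may or may not behave that way, but if they do, the chapter would mistake weak replication for none.

He should measure the phage itself after serial passage. Each mutant needs three cultures of 6 ml LB with 60 µl overnight cells and 10^4 plaque-forming units (PFU)/ml. Parallel tubes should hold phage by itself, each mutant by itself, and phage with the parent. All are shaken at 180 rpm and 37°C for three days, with two daily 1:100 transfers. Final samples are treated with chloroform, or filtered if the phage cannot tolerate it, and plated on the parent.

Unreplicated input would leave no more than about 1 PFU/ml. Titres far above this and the cell-free control, with no plaques from mutants alone, justify "replicates in liquid", even without slowed growth. He should write "no infection detected" only where the phage vanishes while thriving on the parent.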